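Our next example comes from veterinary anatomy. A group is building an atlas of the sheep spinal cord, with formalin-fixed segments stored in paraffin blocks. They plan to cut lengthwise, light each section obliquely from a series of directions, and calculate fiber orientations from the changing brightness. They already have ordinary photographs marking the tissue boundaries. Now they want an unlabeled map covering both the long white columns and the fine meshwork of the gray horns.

The decision that matters most is when to scan. Mount the sections, dry them without melting the wax, adjust the exposure on them, and image with the paraffin still there. It gives strong scattering, probably by sharpening refractive index differences. If you clear with xylene out of habit, expect to keep the columns and lose the horns in noise. Adding a stain rescues only part of the gray matter. This advice rests on limited observations in brain, so check that horn orientations repeat in consecutive sections before any solvent touches them.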